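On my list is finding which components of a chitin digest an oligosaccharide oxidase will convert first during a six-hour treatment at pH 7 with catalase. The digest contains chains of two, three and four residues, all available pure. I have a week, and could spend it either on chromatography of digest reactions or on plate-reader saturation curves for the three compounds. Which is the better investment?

The plate route measures contestants separately and infers who wins together. That inference assumes brief assays capture everything governing a prolonged, shared reaction, and it offers no test of the assumption.

Near-equal constants would tempt me to report no preference. But a fungal AA3_1 dehydrogenase can have just such constants and favor longer chains in mixtures. With the cause unknown and only one enzyme to go on, I can't predict my oxidase's direction, only that I might miss a real bias.

Chromatography gets the week, because similar individual efficiencies wouldn't establish equal consumption. I'll pilot the real treatment to locate three times of partial conversion, then run triplicates, measuring every sugar and its acid. I'll confirm that each pair's total holds steady, to exclude hydrolysis, and rank the chains by the fraction converted within the digest.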